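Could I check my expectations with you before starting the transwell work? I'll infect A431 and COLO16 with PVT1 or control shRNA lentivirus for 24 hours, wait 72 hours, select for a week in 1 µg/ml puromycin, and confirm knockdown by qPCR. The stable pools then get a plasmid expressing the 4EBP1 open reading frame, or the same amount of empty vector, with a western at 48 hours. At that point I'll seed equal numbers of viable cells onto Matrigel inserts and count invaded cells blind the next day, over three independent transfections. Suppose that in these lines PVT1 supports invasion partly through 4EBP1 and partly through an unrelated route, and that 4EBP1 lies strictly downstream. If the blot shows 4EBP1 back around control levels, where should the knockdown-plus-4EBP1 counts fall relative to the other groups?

They should fall in between: above knockdown plus empty vector, but below control shRNA plus empty vector. You should expect a partial rescue in both lines.

Taking your model as given, knocking down PVT1 removes two contributions to invasion. The plasmid supplies 4EBP1 from its own promoter, so bringing the protein back to about control levels should recover that branch. The unrelated route still lacks PVT1, so that share of the deficit remains. As a purely illustrative example, if control is 100 and knockdown is 40, and the two routes contribute equally and additively, rescue would land near 70. The real position depends on how much each route contributes and what fraction of the cells take up the plasmid, and it needn't match between A431 and COLO16.

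The thing I'd pause over is whether adding the construct could loosen the knockdown, so that invasion returns because PVT1 does. What would that take? The new transcript would have to soak up the hairpin's guide strand, or the plasmid would have to compete for the silencing machinery, or 4EBP1 would have to feed back on PVT1. But the hairpin targets PVT1, and the 4EBP1 open reading frame is an unrelated sequence, so it offers no decoy. It also makes no competing small RNA. Feedback is excluded by your premise that 4EBP1 is strictly downstream. Meanwhile, the hairpin is integrated and continuously expressed in a selected pool, and any general effect of transfection is shared by the empty-vector cells. I don't see a credible way for PVT1 to come back selectively in the rescue group.

So I'd go ahead as planned. Express the counts relative to control plus empty vector within each transfection, and treat the three transfections as your replicates. The gain over knockdown alone is the invasion that restoring 4EBP1 recovers.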